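When you blot a surface protein from cultured cells and find a shorter form, that one band can hide the work of two proteases. This happens to annexin A2 eluted with EGTA from HUV-EC-C endothelial cells grown with serum, where a 33 kDa fragment accompanies the 36 kDa protein. Plasmin is the obvious suspect, yet plasmin inhibitors barely change the fragment on cells not previously stripped with EGTA. Chymostatin strongly suppresses it, but a slightly larger fragment appears, along with one near 31 kDa. On cells recovering from stripping, either treatment weakens the band without removing it. Trying inhibitors only one at a time leaves your protein clipped and can lead you to dismiss a protease that is cutting it.

Two protease activities make fragments of nearly the same size. One is sensitive to chymostatin and dominates on unstripped cells. The other is sensitive to plasmin inhibitors and is probably plasmin itself. The chymostatin-sensitive enzyme possibly comes from the serum, although the cells could also supply it.

To protect newly displayed surface annexin A2, block both. Strip the cells, then culture them for 24 hours in medium containing 2% serum, with 30 µM chymostatin plus 0.66 µM α2-antiplasmin. This keeps the surface protein almost entirely at 36 kDa and works better than either inhibitor alone. A workable way to strip and later elute is 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. Blot with a C-terminal antibody, using cell lysate made just after elution as the size reference. A 36 kDa band does not prove an intact N-terminus, because a cut very near that end could go unseen.

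The protection does not extend to annexin A2 released into the medium. With stripped cells, the combination increases both release and one fragment near 33 kDa in the medium. With unstripped cells, chymostatin alone nearly eliminates fragments from the medium.

The combination is known to work on the surface of this one line after stripping. For unstripped cells, other cells, more serum, a different serum or another protein, check before relying on it. Blot your surface fraction beside lysate, and if a shorter band appears, compare no inhibitor, each inhibitor alone and both together for 24 hours. Blot the surface fraction and the medium, watching band position and sharpness as well as intensity.

Use the simplest treatment that clears fragments from the fraction you study, which for surface annexin A2 on these stripped cells means both inhibitors. If fragments persist in your fraction, or altered release would confound your measurement, do not rely on that treatment.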